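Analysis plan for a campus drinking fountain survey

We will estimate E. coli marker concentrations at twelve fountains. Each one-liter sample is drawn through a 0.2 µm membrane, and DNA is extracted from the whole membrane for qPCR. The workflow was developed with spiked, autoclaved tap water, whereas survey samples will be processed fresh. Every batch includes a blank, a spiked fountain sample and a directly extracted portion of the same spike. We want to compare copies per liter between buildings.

A hasty review would reject this workflow for having been developed in autoclaved water and would prescribe bicarbonate, adding a reagent that has no job here.

That concern belongs to lanthanum flocculation, where capture can be good in autoclaved tap water yet vanish in fresh water, probably for lack of alkalinity. The remedy there is 20 mM sodium bicarbonate before 0.2 mM lanthanum chloride. Our cells are collected on a membrane, which retains them by size and needs no flocs to form. We will therefore filter the samples as collected and analyze them in the ordinary way.

1. We will confirm that blanks are negative and check extracts for inhibition by dilution.
2. We will calculate copies per liter as copies per reaction × (eluate volume / template volume) / liters filtered.
3. We will report recovery as the copies from the spiked sample, less background, divided by those from the directly extracted spike.
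4. We will compare buildings using these concentrations, listing nondetects as below the detection limit rather than as zero.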